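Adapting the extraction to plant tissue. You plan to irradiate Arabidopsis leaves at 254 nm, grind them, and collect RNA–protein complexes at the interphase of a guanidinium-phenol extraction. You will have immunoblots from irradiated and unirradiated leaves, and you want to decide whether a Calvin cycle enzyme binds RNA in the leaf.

**Action.** Test purified complexes for an RNase-dependent gel shift before calling the enzyme a binder. In HeLa cells, UV enrichment includes protein with no detectable RNA. Whether leaves behave likewise isn't established, so check for it.

**Purification.** Emulsify 200 µL of interphase in guanidinium-phenol with about 7% chloroform. Top with four parts of 3.75 M lithium chloride in 50% isopropanol. Repeat a slow inversion and one-minute pause at least four times. Vortex, pellet at 14,000 × g for five minutes, wash with 95% methanol, remove DNA and reprecipitate.

**Test.** Keep matched aliquots at 37 °C for two hours with and without RNase Cocktail (2 µL per 15 µg RNA, minimum 0.2 µL). Blot with input and unirradiated samples, also probing a known plant binder and a nonbinder.

**Cause.** The likely, but unconfirmed, explanation is that free protein travels with crosslinked complexes. Some might instead shed its RNA during handling. This test cannot distinguish the two, and neither changes the procedure.

**Decision.** With controls behaving, accept binding if digestion clearly strengthens the normal-mass band in irradiated leaves alone. Otherwise, mark the enzyme unproven and move to an independent in-cell assay.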